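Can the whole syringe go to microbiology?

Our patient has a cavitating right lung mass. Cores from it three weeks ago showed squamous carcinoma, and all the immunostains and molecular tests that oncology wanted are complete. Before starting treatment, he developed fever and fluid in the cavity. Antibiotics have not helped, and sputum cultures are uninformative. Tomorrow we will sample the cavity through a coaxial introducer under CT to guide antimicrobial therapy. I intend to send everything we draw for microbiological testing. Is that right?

Yes, send it all. Holding back aspirate for a formalin cell block is worthwhile when a lesion is undiagnosed, because cores sometimes miss a cancer that aspirated cells reveal. A block can also supply immunostains when the cores are scant. Your earlier cores already proved carcinoma in this same mass and covered every test required, so there is no missed diagnosis for a block to recover.

Confirm that the tip is in the fluid, attach a 10 mL syringe to the introducer, and aspirate before you withdraw. Keep everything sterile and out of formalin. Ask for a Gram stain and aerobic, anaerobic, fungal, and mycobacterial cultures, inoculating bottles directly if your laboratory accepts that. Save a portion for tuberculosis PCR if his history or your local prevalence makes it plausible. Call the laboratory today about minimum volumes, and tell them which antibiotics he has had.

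Watch for pneumothorax and hemoptysis afterward, as usual. A negative culture will not exclude infection, especially after treatment.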